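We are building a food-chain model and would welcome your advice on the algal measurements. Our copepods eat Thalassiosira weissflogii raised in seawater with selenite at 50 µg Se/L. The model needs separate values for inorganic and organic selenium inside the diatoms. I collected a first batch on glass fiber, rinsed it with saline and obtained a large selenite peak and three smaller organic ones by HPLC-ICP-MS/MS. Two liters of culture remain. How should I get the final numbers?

Taken at face value, that chromatogram would probably give your model too much internal selenite and too small an organic fraction. Saline dilutes leftover seawater, but selenite stuck to the diatoms can stay put until you extract them. Collecting on glass fiber can raise the carryover severalfold. I would start again with the remaining culture, using a centrifuge and, above all, putting phosphate in all three washes.

Mix a solution of 25 mM sodium phosphate, 0.6 M NaCl and 2.4 mM NaHCO₃, bring it to pH 7.5 and cool it on ice. Do not use seawater as the base, since its calcium and magnesium can precipitate phosphate. The phosphate is thought to compete selenite off the surface, while the organic pool is mostly retained.

Spin the culture down for 20 minutes at 5,700 × g and 4 °C. Take the pellet up in the cold solution in a 5 mL tube, spin for 10 minutes at 3,800 × g and 4 °C, and discard the supernatant. After three such rounds, put the pellet directly into liquid nitrogen.

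Before committing everything, test this on your diatom. The recipe is not optimized, and its support is narrow and does not cover your organism or dose. Pool some culture and give portions one, two or three washes, with phosphate or without. Quantify each extract's peaks per cell, and use standard addition for selenite. Do not rely on a blank-looking last rinse, because selenite that stays bound never shows up there.

You want selenite to settle at a floor while your three organic peaks stay constant. Try an extra wash if it has not settled. If the organic peaks sink too, cells are probably leaking or being lost, so change the salinity or centrifugal force.

Enter the remainder in your model as putative, wash-resistant selenite. A matching retention time does not establish what it is, and surviving the washes does not establish where it was.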